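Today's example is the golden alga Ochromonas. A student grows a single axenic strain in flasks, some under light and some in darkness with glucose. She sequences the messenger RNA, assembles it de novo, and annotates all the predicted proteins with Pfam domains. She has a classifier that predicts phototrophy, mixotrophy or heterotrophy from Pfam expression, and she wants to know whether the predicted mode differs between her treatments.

A species bin drawn from a mixed community holds only transcripts resembling its reference. Reference gaps then look like silent genes and can reverse a trophic call, which is why environmental bins need a second database and a pathway check. But these flasks contain one axenic strain. Her transcripts already belong to Ochromonas, and no taxonomic database decides which ones she keeps. She can proceed as usual: build each flask's profile, check the model's completeness rule, keep its selected features, fill missing ones with zeros, apply the training scaler, classify, and compare treatments.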